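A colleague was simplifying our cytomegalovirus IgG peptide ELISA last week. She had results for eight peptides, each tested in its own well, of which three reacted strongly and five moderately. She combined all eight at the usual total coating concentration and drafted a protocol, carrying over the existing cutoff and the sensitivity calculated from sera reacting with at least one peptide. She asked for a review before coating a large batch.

Neither number can be carried over. Combined peptides usually give less signal than a serum's best peptide alone, even with surplus antigen, probably because fewer antibodies bind with both arms. Strong peptides tolerate this, while moderate ones can lose many positives. She should begin with her three strong peptides, set that blend's cutoff from negative sera, and add others only when detection improves at equal specificity. Because findings for small blends vary among labs, she must compare every candidate with separate wells on the same sera, including weak reactors.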